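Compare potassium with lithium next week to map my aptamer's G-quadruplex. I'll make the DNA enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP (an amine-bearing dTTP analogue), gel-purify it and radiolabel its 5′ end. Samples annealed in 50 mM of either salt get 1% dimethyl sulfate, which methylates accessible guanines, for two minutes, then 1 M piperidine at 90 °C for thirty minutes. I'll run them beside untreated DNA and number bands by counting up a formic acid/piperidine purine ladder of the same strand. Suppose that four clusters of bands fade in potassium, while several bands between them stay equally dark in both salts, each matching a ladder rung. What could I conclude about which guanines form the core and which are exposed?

Protection in potassium has a straightforward chemical meaning. Dimethyl sulfate attacks guanine N7, which is hydrogen bonded in a quartet, and 50 mM potassium usually supports folding far better than lithium. Matching the concentrations takes care of ionic strength. Overmethylation could distort the pattern, but two minutes is a short exposure, and a strong full-length band would show that we mostly have single hits.

The extra amines add charge and mass, so our fragments will migrate unusually. However, the ladder comes from the same strand, so equivalent fragments shift together. Methylating those amines should not itself break the backbone either.

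The cleavage step is less comfortable. We read a band as a methylated guanine because the four natural bases largely survive hot piperidine unless first damaged. Here every thymine has been replaced by a uracil with a conjugated, amine-bearing side chain. Several modified pyrimidines are alkali labile, and if this one reacts or degrades during thirty minutes at 90 °C, we could get cuts without any methylation. Folding is lost in that step, so those cuts would be equally dark in both salts.

Would our controls reveal that? Untreated DNA never meets piperidine, so it would look clean. The purine ladder does meet piperidine, so it would acquire the same extra bands. A matching rung therefore cannot establish that a band is a purine, and counting such rungs would shift our numbering, including that of the protected clusters.

We could conclude with reasonable confidence that four guanine tracts form a potassium-dependent core, but we could not yet number them or call the constant bands exposed guanines. Cleavage at aminoallyl-uracil is a plausible risk, though I am not certain it occurs. We should add a lane of the same DNA given piperidine alone, and assign positions against the known sequence with that lane in view. Only bands that clearly need dimethyl sulfate and fall at guanines should count as exposed.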